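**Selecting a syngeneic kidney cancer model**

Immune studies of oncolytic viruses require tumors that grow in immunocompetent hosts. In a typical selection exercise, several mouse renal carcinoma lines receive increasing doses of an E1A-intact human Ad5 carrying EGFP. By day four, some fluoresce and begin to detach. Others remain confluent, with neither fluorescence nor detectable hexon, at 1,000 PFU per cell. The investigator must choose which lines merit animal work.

The choice should rest on E1A, since infection may arrest before the other signals appear. Dark, healthy cells can express E1A, upregulate surface MHC I and CD80, and produce treatment-responsive tumors.

Immunoblot for E1A one and two days after infection, using immediately washed cells to control for carryover. Retain all lines showing new expression. Exclude only those negative at the highest dose when a permissive human control is positive. Because support comes from a single line and virus pairing, confirm efficacy in vivo. Oncolysis studies still require lines that the virus kills.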